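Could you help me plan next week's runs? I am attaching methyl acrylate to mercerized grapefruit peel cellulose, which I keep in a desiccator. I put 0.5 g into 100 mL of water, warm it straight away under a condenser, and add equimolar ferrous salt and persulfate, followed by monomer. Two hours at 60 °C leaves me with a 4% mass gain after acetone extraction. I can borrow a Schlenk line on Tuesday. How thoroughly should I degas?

Stir the dry cellulose in its 100 mL of water for 24 hours at room temperature, then run your usual reaction in that same water, under air. Drying probably closes the pores, leaving grafting sites hidden despite mercerization. Reswelling can turn a gain of a few percent into one approaching the fiber's own weight, whereas degassing cannot reopen pores and is unlikely to help under a condenser. Leave the iron equimolar. The evidence comes from one fiber, so confirm it with duplicate soaked and unsoaked portions before borrowing the line.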